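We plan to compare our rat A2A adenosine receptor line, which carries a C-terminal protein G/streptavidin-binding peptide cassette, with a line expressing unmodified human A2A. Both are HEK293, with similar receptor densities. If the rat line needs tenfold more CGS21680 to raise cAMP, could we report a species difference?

Your comparison rests on one fusion representing a native protein. An appendage can obstruct contacts near its attachment point, so the result may describe its placement. Some bacterial proteins, for instance, enter host cells efficiently only with their reporter enzyme at one particular end, possibly because it masks a signal at the other.

Your cassette faces the G proteins, so I suspect that it would make the rat receptor look falsely insensitive.

On human A2A, that placement costs about 20-fold in potency, despite a long tail and normal antagonist affinity. The short N-terminus accepts the cassette with normal signalling, though it lacks a signal peptide. For rat this needs confirming. Run full cAMP curves on untagged and N-terminally tagged rat receptor at matched expression, and claim a species difference only if it persists between untagged receptors.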